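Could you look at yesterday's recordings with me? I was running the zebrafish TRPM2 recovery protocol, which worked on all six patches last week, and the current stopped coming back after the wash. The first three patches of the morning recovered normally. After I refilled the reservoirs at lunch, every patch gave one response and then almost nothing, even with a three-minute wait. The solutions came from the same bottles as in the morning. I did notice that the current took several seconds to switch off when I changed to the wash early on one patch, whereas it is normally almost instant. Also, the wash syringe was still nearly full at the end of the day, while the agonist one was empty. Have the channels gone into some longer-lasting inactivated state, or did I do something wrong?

My best bet is that the wash line stopped flowing properly after the refill, probably because of an air bubble. The nearly full syringe and slow switch-off both suggest that the patches were never properly washed. Lingering agonist and calcium would hold the channels inactivated however long you waited, so you don't need a new state to explain this.

Before patching again, run each line alone for a minute and compare the collected volumes. If the wash is slow, flush it and tap out any bubbles, especially at the stopcock and manifold. If that doesn't help, look for a half-closed valve, pinched tubing or a blocked tip, and check that a cap isn't sealing the reservoir. Replace the tubing if necessary.

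Then check exchange with an open pipette at the patch position, using diluted wash to give a junction current. It should switch quickly in both directions. If flow is good but switching is slow, realign the outlet, which may have been knocked at lunch. If exchange is fast but a fresh patch still won't recover, refill with fresh wash and confirm its EGTA, in case the reservoir got the wrong solution.

Keep the morning's three patches and exclude the afternoon's recovery data. In future, top up before the syringes run dry, let cold solutions warm first, and check flow after every refill.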